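A yeast two-hybrid test is meant to reveal whether two proteins bind, by letting colonies grow on selective plates. I read that a real interaction sometimes registers in only a few colonies, for reasons unknown. Mixed together, the colonies give unconvincing growth, whereas individual scoring exposes clear responders.

Worm researchers track neuropeptide release by its build-up in scavenger cells. That signal can stay level while stimulated neurons dim, probably because other neurons keep secreting and the scavengers digest their cargo. In both cases, I see a responsive minority lost in a collective readout.

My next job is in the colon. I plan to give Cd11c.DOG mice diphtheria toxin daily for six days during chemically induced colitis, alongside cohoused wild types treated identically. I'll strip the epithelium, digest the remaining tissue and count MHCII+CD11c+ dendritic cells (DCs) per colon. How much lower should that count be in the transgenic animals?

My readout is collective too, so it will follow the targeted cells only if the rest of the gate cooperates. Conventional DCs are my responding colonies, or my stimulated neurons. But silent colonies merely dilute a signal, whereas inflammatory cells can increase and erase it. More mice wouldn't rescue a net difference of zero.

In allergic lung, repeated CD11c-directed depletion can push CD64+ inflammatory DCs so far above control levels that neither total nor CD11b+ counts fall. I can only suspect this in colon, so I won't predict a percentage or treat a flat total as failure.

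I'll add XCR1, CD11b, Mgl2, CD26 and CD64, checking on inflamed control colon that they resolve the subsets. Macrophages must be excluded by several markers together. For XCR1+ cDC1s and Mgl2+ cDC2s separately, I'll calculate 1 − (mean treated count / mean control count). If masking occurs, conventional losses should appear beside inflammatory gains. If cDC1s persist, I'll question the depletion itself.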